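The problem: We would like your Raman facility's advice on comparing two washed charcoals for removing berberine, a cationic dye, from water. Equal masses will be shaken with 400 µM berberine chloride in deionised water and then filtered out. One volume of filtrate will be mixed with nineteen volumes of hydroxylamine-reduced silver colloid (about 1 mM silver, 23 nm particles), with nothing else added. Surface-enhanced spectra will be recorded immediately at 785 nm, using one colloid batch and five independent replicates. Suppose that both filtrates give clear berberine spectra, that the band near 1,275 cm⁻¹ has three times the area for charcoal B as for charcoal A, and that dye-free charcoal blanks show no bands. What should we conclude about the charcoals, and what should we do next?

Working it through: The tempting reading is that B leaves three times as much dye, so A is the better adsorbent. That needs signal to rise in proportion to concentration, so let's see whether it should.

The blanks argue against the charcoals contributing the band themselves, and one colloid batch with five replicates makes chance a poor explanation. Leached salts could change enhancement without giving any bands. Washing makes that less likely, though it doesn't exclude it.

But what is making the hot spots? Isolated 23 nm silver particles enhance weakly at 785 nm, so most of the signal should come from aggregates, and you add no aggregating agent. This colloid is normally negatively charged, and berberine is a cation. The dye is probably aggregating the silver itself, which means that changing its concentration also changes the substrate measuring it.

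Are we in a range where that matters? One millimolar silver at this size offers roughly 2.7 square metres per litre. Allowing about a square nanometre per molecule, a monolayer takes around 4 µM dye. Your twentyfold dilution gives up to 20 µM, so the filtrates could lie anywhere from sparse coverage to several times saturation. At low coverage, more dye should give more aggregates and more signal. Near saturation, extra dye adds little to the surface, and it could drive clusters to grow too large or perhaps restabilise the particles by coating them. Signal could then fall as concentration rises. Recording immediately also samples aggregation while it is still under way, and replicates would reproduce all of this faithfully.

So B might have left more dye, or it might have removed enough to bring the mixture into its brightest range. I can't say that reversal has happened, but I'm confident these spectra establish neither the ratio nor the ranking.

I would conclude only that both filtrates contain berberine. Next, measure their absorbance near 345 nm, where berberine is known to absorb strongly, diluting into the range of a standard curve and subtracting the charcoal blanks. Rank the charcoals on that.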